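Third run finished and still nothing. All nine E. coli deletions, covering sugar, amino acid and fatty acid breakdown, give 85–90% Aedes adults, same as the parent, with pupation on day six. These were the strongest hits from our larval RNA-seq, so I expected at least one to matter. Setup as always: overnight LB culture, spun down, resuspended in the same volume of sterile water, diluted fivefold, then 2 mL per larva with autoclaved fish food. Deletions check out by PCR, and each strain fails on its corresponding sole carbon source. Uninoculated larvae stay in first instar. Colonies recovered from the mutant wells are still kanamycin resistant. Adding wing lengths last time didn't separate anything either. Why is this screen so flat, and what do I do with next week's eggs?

My best bet is that your inoculum hides any defect. A fivefold dilution of an overnight culture gives roughly a billion cells per well, probably delivering nutrients ready-made from LB. A small inoculum must build its biomass from the fish food, which tests its metabolism. Heavy doses can mask fatty acid breakdown mutants, though this is less certain for sugars and amino acids. More runs or wing lengths at this dose won't remove the masking.

Fish food also offers many carbon sources, which may make single pathways dispensable. Expression in RNA-seq doesn't establish need.

Use next week's eggs to vary the dose first:

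- Take the parent and three mutants, one per pathway class. Wash twice and compare your usual dose with about 10^3 CFU/mL, keeping food equal. Add 10^4 and 10^6 in case the parent struggles at the lowest dose.
- At 24 larvae each, that is 384 larvae, plus uninoculated controls. If eggs are short, drop 10^6.
- Plate water on days zero, two and four, including wells without larvae, and count bacteria in fourth instars.
- Score moults, pupation, adults and deaths daily for 14 days, since delays can appear while adult yield stays high.

Separation only at low dose implicates the inoculum. Fewer adults with normal bacterial counts point to a metabolic contribution, while reduced counts may just mean poor growth or colonisation. Rescreen all nine at the lowest dose where the parent still performs well, aiming for five independent runs, and complement any hits.

If everything stays flat, try quarter food rations and compete each mutant 1:1 against the parent, using kanamycin resistance to count them, then try a defined diet or combined deletions. These genes may be individually dispensable on this diet, but say so only if the low-dose confidence intervals exclude a meaningful loss.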